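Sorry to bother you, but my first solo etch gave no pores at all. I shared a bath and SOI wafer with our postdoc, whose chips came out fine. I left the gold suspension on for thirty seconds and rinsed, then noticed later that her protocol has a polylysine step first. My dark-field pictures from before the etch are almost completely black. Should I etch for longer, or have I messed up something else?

Don't etch for longer. The missing polylysine step is almost certainly the whole problem, and it's an easy one to fix. The usual citrate-coated gold and the chip's native oxide are both negatively charged, so without that positive layer the particles rinse off. Gold shows up as bright spots in dark field, so your black images suggest there was nothing to catalyze the etch. Your postdoc's good chips clear both the bath and the wafer.

Repeat with her polylysine step and her gold incubation time. A typical treatment is 0.01 to 0.1% poly-L-lysine for about five minutes, followed by a water rinse and nitrogen drying. Rinse well, because loose polylysine clumps the gold, and don't let the gold drop dry on the chip.

Before etching, compare your chip in dark field with one she has coated, using the same exposure. You should see a similar scattering of separate dots. If both are black, check the illumination and exposure, as very small particles may need SEM. If only yours is, leave the gold on for several minutes and try her bottles.

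Your first chips are probably reusable if the silicon looks intact, but HF leaves them water-repellent, so give them UV ozone or a brief oxygen plasma before coating. Run a fresh piece alongside them.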